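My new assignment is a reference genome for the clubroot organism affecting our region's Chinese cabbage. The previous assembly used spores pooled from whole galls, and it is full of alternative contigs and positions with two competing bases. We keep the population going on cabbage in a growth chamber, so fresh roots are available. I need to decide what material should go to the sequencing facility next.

The assembly needs one dominant genotype. My instinct is to start from a lone spore, but most such inoculations fail. The entire contents of one washed host cell infect far more dependably and usually yield a nearly pure isolate, despite numbering thousands of spores.

That evidence comes from one laboratory's canola work, and cabbage is untested, so I will first propagate on susceptible canola for five weeks at 20°C. I'll reserve parental tissue and digest fresh, chopped galls in protoplast buffer containing 1% cellulase and 0.5% pectolyase, rocking them for 90 minutes in the dark at room temperature. Only unbroken, undivided cells qualify, and each must pass through water drops until free of loose spores. Gentle vortexing with beads in 100 µL of water for about 12 minutes prepares one cell for three six-day-old seedlings.

After five more weeks, I'll sequence purified spores from candidates and parent to 40×. Mixed SNPs divided by all called SNPs should be about 1% or less. I'll label the chosen material nearly pure, since rare genotypes can hide.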